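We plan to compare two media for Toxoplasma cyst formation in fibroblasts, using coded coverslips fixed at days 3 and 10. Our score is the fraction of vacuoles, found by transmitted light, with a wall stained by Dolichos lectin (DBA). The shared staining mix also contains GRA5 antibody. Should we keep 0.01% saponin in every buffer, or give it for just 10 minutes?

Scorer bias would be the usual concern, but your coding deals with it. Prolonged washing does catch my attention, since it can remove lightly bound components, much as bead isolation probably takes ADP from a kinase complex and obscures its regulation. Continuous saponin strips GRA5 from mature cysts and mimics inward movement, which is why locating that protein calls for a pulse.

To mislead you, however, the lost material must contribute to your answer. Your older cysts may well lose GRA5, but you count only DBA walls, which stain in continuous saponin. The pulse would actually spoil your score, because it leaves walls unstained at days 1 to 3. Take the first option. Block for 30 minutes at room temperature with 0.01% saponin, keep it in all stains and washes, and count as planned.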